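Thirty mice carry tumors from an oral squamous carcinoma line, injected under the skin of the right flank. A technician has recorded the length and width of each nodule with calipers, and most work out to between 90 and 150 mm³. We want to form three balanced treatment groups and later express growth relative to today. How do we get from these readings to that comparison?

Start from what the jaws enclose: measured width equals tumor width plus surrounding tissue. For a small tumor buried in cheek muscle, the second term dominates, so almost no tumor can read as 100 mm³ and baselines require imaging. These nodules are on the flank, under thin skin, so the first term dominates and calipers will serve.

An ellipsoid has volume π/6 × length × width × depth. Taking depth as width and π/6 as one half gives length × width²/2. Rank mice by that volume, randomize within consecutive trios, and divide later volumes by each baseline.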